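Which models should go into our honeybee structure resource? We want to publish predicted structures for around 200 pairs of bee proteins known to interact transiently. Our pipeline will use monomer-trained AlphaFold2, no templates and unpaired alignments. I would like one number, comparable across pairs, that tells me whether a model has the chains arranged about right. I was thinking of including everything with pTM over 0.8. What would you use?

Relax the models under constraints and select them by Rosetta cross-interface binding energy. When transient heterodimers from a pipeline like yours are pooled, that number separates roughly correct arrangements from incorrect ones better than pTM. Swapping to interface pLDDT or interface PAE won't close the gap, since they perform much like pTM.

In FastRelax, pin backbone and side chains to their starting coordinates and disable constraint ramping. Pass the output to InterfaceAnalyzer with REF15. The lowest energies are the best, and keeping anything at or below −16 Rosetta units is the first cutoff to try.

Do check this locally, as the comparison comes out differently in different labs. Pick two or three dozen similar complexes with experimental structures, predict them with your pipeline, and grade them using CAPRI criteria. Get ROC AUCs for energy, interface area, pTM and interface pLDDT, bootstrap by complex, and adjust the cutoff on the same set.

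If nothing simpler clearly does as well, build the resource from the energy-filtered models and list the score beside each.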